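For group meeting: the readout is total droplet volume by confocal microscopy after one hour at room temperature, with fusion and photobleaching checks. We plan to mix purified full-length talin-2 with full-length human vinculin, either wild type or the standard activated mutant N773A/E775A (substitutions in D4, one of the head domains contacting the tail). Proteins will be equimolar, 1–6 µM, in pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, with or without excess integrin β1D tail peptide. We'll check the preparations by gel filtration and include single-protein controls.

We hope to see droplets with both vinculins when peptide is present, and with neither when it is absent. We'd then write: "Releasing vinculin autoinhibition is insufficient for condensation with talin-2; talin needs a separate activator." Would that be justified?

The sentence I want to write depends on two things: that the absence of droplets is real, and that vinculin autoinhibition was actually released in the sample that failed to condense.

The first looks well covered. Droplets with peptide would show that these preparations can condense in this buffer, concentration range and time. Fusion and photobleaching address solid aggregates, while gel filtration and single-protein controls address poor material and self-condensation. Methylcellulose and low salt limit how far I can generalize, but they are the same across the comparison.

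The second rests on the label "activated." Vinculin's tail is held by more than one head contact. N773A/E775A weakens the D4 contact but leaves the major D1–tail interface unmutated, and D1 is where talin binds. Since the tail is tethered to the head, its local concentration is high, and the remaining contact could keep much of the protein closed. I should expect the mutant to open more easily, but I can't assume it is already open, particularly at 50 mM KCl, where electrostatic contacts may be stronger.

Would the hoped-for pattern settle this? If talin needs its own activator however open vinculin is, I get droplets only with peptide. But suppose fully open vinculin could capture transiently exposed talin sites and drive condensation, while this mutant remains too closed to do so. I again get droplets only with peptide, because activated talin could engage either vinculin. The mutant behaving like wild type is just what incomplete release might produce. Routine gel filtration wouldn't establish that D1 is accessible, so the ambiguity survives, and it affects the central claim.

I need a vinculin whose release is demonstrated. Isolated D1 would remove the tail, but might also remove interactions needed for condensation, making another negative uninterpretable. A full-length protein with both interfaces weakened is the better test.

So the sentence would not be justified yet. The planned result would support "N773A/E775A does not bypass the peptide requirement under these conditions." Before claiming more, I'll add full-length vinculin with the D1–tail interface also disrupted from the tail side, confirm that it binds an isolated talin site about as well as the free head does, and test it with and without peptide.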